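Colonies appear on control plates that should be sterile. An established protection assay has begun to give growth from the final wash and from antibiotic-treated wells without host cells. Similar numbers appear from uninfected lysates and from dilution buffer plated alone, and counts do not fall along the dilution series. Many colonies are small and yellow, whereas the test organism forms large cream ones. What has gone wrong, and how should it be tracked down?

Your dilution buffer is most likely contaminated. It grows colonies on its own, and each dilution step adds the same contaminant load, which explains the flat counts. The small yellow colonies point to an environmental organism. If the same stock supplies your washes and lysis solution, it could explain every failed control.

Less likely sources are the plates themselves, followed by tips, tubes or spreading beads. To separate these in one round, incubate an unopened plate and one touched only with your spreader. On a fresh batch of agar, plate 100 µL each of old buffer, wash, lysis solution, medium and new sterile buffer using new disposables, plus new buffer handled with the old tips and tubes. Incubate as usual and keep them for three days to catch slow growers.

Meanwhile, replace the buffer and anything made from it, and switch to single-use aliquots. If growth returns, check the autoclave cycle, dispenser and water bath.

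Also look for large cream colonies on the controls. In buffer or uninfected lysates, they suggest cross-contamination with your test strain. If confined to final washes and cell-free wells, they suggest incomplete killing, so make fresh antibiotic and recheck the MIC. Repeat the affected experiments once the blanks are clean, as subtracting background is unreliable.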